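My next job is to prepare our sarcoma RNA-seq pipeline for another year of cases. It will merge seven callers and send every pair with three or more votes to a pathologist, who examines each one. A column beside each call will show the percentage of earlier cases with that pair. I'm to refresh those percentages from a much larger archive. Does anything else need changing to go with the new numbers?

I should refresh the column and leave the workflow alone. The thing to ask about any archive of past calls is what the software does with it. Where pairs above a frequency cutoff are automatically discarded, a real fusion can look common and disappear even though several callers agree. In that design I would exempt known pathogenic pairs with at least two votes, and trace confirmed positives through the filters.

Here, though, the percentage is only displayed. A pair with three votes reaches the pathologist whether it is rare or common, and every such pair is examined. The larger archive can change the number beside a driver, but it cannot take the driver off the page. An exemption from recurrence would have nothing to restore.

A fusion could still fall short of three votes, but refreshing the archive has no bearing on that. I would revisit the question if someone proposed hiding frequent rows. For this release, I'll load the new percentages and keep the full manual review.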